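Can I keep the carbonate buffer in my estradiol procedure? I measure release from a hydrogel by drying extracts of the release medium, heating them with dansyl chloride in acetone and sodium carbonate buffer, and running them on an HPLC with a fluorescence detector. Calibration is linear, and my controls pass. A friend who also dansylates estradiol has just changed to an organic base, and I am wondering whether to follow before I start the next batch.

Yes, keep it. People replace carbonate because sodium salts foul an electrospray source and suppress ionization. In that situation, quinuclidine in acetonitrile is the first choice for sulfonyl chlorides, since DMAP, though useful with an activated aryl fluoride, gives only around two thirds of the usual dansyl product. You are detecting fluorescence, so you have no ion source to protect. Quinuclidine would only be expected to equal the yield you already get. Run the next batch with your existing buffer, calibrators and controls.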